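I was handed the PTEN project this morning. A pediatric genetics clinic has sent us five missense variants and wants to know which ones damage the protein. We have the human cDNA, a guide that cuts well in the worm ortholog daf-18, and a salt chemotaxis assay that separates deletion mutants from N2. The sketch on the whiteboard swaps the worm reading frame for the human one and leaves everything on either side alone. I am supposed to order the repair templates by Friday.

That sketch worries me. Between the daf-18 promoter and the daf-18 3′ UTR, PTEN can be correctly inserted and transcribed yet behave like a deletion, although one copy can do the job. All five variants would look dead.

I'll order the layout that rescues: native promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, then the loxP-flanked cassette with neomycin resistance and pharyngeal GFP. The cassette stays in. Low protein is only a suspected cause, and the UTR's contribution hasn't been isolated, so I shouldn't trim anything.

I need a cut just after the start codon and roughly 500 bp arms flanking the worm reading frame. The same reagents without PTEN give me my null.

Variants can wait until I've run reference PTEN, N2 and that null on the same day. Partial rescue will do if its distance from the null comfortably exceeds the scatter between plates. Then the clinic's five go into the identical construct, along with inactive G129E, which should resemble the null.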